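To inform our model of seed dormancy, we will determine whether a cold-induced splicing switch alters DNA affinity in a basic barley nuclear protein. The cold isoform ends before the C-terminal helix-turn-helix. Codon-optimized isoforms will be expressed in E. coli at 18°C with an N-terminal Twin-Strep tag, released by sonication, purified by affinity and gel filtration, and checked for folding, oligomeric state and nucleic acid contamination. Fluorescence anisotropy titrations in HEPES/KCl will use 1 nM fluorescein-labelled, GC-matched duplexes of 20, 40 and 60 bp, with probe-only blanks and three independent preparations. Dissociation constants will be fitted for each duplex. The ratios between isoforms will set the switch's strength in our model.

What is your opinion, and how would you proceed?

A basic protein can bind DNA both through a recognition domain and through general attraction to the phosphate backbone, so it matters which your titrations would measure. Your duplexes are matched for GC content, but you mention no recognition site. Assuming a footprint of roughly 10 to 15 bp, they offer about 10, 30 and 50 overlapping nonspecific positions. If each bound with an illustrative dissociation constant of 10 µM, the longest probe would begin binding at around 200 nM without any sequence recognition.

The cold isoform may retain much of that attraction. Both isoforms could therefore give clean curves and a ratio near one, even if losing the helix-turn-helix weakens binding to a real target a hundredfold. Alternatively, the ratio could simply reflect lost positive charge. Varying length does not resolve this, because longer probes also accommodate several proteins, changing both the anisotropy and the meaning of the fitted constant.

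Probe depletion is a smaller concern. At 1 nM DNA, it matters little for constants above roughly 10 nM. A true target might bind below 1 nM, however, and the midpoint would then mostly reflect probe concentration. You would see that in the titrations, and without a known target you can state the ratios as applying to general DNA binding at each length. Your checks also cover misfolding, oligomerization and bacterial nucleic acid.

But if the isoforms hold DNA through different surfaces, can we assume that their shared tag cancels in the ratio? It cancels only if it changes both affinities by the same factor. Twin-Strep adds about thirty residues, which could obstruct a basic patch near the N-terminus. The long isoform might barely notice, because it still has its helix-turn-helix, whereas the cold isoform might depend on that very patch. The tag would then exaggerate the switch, or even turn a small gain in affinity into a loss. The sequence alone cannot tell us whether this happens, but such proteins could pass all your checks in all three preparations, and testing the tag on the long isoform alone would not expose it.

Since the ratio goes straight into your model, I would add a protease site and cleave the tag from both isoforms, removing tag, protease and uncleaved protein. Titrate the untagged pair on the 20, 40 and 60 bp duplexes as planned, and give the model those ratios, kept separate by length.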